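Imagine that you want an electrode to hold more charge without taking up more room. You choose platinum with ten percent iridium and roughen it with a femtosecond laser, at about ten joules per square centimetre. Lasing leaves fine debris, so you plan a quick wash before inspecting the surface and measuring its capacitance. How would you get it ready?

Most of you would sonicate it in ethanol. Yet just one minute of that tears off pieces of your new texture, up to about ten microns long. Look afterward and you'll still see a handsome, rough surface, so the loss is easily overlooked.

A jet of carbon dioxide snow takes smaller pieces, up to about four microns. It gives similar short-term shape stability, with more capacitance and generally more charge storage. So lase one segment at a time, and spray each finished segment with snow at about thirty degrees to the stage.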